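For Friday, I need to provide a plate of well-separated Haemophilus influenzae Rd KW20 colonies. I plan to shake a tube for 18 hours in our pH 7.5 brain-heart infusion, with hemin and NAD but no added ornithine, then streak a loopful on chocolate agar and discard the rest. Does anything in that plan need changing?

Starting pH matters when I need a large live harvest. Under these conditions, beginning at pH 9.0 gives about four times the viable cells that pH 7.5 does.

Here, though, I only want isolated colonies. A loopful from the near-neutral culture holds far more live cells than that takes, and the whole purpose of streaking is to thin them out. Quadrupling them would not improve my plate. I'll use the pH 7.5 broth as it is and streak as usual.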